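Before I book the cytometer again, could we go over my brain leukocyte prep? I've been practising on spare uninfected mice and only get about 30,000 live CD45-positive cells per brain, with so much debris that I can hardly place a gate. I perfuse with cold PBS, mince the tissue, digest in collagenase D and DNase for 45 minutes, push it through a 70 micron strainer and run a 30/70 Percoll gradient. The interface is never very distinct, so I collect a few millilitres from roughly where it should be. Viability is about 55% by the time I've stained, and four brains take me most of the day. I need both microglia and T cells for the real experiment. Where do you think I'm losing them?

You're most likely losing them at the gradient, with the long day costing viability. Collecting blindly misses cells and picks up myelin.

Make isotonic Percoll (nine parts plus one part 10x PBS), and resuspend each brain in 10 ml of a single 30 to 37% layer. Spin at 700 g for 20 minutes at room temperature without the brake. Remove the myelin completely, then wash the pellet, which contains both microglia and T cells. Shorten digestion to 20 to 30 minutes and keep everything cold after Percoll.

Compare both methods on halves of one brain, counting each fraction on a haemocytometer before booking. Expect upwards of 100,000 cells per brain, mostly microglia, as uninfected brains contain few T cells. Bring spleen to set that gate. If debris persists, try myelin removal beads.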